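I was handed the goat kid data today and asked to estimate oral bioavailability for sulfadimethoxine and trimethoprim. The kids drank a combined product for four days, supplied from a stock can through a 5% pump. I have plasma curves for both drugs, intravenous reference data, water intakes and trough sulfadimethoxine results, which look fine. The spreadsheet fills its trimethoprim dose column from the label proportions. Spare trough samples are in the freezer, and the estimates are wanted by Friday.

Bioavailability is (oral AUC ÷ oral dose) ÷ (intravenous AUC ÷ intravenous dose), where AUC is the area under the plasma curve. So I need the amount swallowed, and for trimethoprim nobody has measured it.

That column assumes both drugs travelled together from a twentyfold stock to the trough. Trimethoprim is poorly soluble, and more than nine tenths can go missing while its partner comes through normally, even when the can looks well mixed. If the true dose were a tenth of the listed one, my bioavailability would be ten times too low. I would be blaming the kids' digestion for a plumbing loss.

Can plasma settle it? No, because oral trimethoprim can also reach the blood poorly in ruminants. Low levels fit either explanation.

I'll have the frozen samples assayed for trimethoprim across troughs and times, after checking storage stability. Then I'll rebuild each day's dose by adding up mg/L times L/kg drunk in each interval.

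I can't borrow a correction factor, since little is known about how losses vary between systems. If the samples are unusable, Friday's report will give trimethoprim bioavailability as "not determined".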